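A cell biologist would naturally assume that normal activity in an extract means normal cells. Yet kidney cells lacking Rac1 have too much active RhoA, a regulator of contraction, just before division. Cells in other phases mask the excess until the culture is synchronized. My note from this reading is that an extract weights every change by the share of cells that have it.

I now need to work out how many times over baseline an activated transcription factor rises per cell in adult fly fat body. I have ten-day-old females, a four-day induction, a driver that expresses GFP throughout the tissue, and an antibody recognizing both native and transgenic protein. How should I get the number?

A blot alone would be my unsynchronized culture. Any cells that fail to accumulate the factor would mask those that do, and I would underestimate the responders. Unlike the kidney workers, I have no known phase to enrich for, so I must see the cells individually.

Even GFP is no guarantee, since a second protein can be detectable in only a minority under such a driver. I will stain the factor in induced and uninduced siblings of the blotted flies, identify all nuclei with DAPI, and image without saturation. If the whole distribution moves, the blot ratio B will serve. If part moves, I will threshold against the controls to get the responding fraction f, then use 1 + (B − 1)/f, assuming similar cells and unchanged nonresponders.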